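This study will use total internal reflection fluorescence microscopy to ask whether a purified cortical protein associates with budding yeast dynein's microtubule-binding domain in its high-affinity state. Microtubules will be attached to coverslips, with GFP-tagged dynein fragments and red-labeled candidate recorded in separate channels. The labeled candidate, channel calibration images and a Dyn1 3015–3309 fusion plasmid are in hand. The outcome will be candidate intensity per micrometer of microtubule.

**Construct assignment.** The primary analysis will use Dyn1 3097–3220 grafted onto seryl-tRNA synthetase (SRS). An SRS fusion of 3015–3309 will serve only as the weak comparator. Four residues can switch the alignment of the stalk helices, and those boundaries behave as the weak 89:82 register. Relying on them could make a true partner look marginal. We will therefore assign constructs by sequenced boundaries.

**Preparation.** The insert will encode 23 residues of the outgoing SRS helix, the domain, and 29 residues of the return helix, without flexible linkers. It will replace the insert in the established mouse fusion vector, where SalI and HindIII sites and N-terminal GFP are tolerated. Expression will be at 16 °C and purification at pH 8.0.

**Qualification.** Before imaging, we will measure binding with polymerized tubulin (T) in excess and fit fraction bound = Bmax × T/(Kd + T). The graft should have a Kd near 1 µM. The comparator should be roughly ninefold weaker, but that figure has thin support, so we will use our own estimates.

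**Controls.** If the candidate binds microtubules alone through tubulin's tails, we will remove them with fresh subtilisin (1–2 mg/ml, 60–75 minutes, 37 °C) and verify that this binding disappears. Dynein binding survives the treatment. A kinesin motor domain on SRS will test for scaffold recognition.

**Primary comparison.** We will titrate each fusion at constant candidate concentration and plot background-subtracted candidate intensity against microtubule-bound GFP intensity. Curves will be compared where occupancy overlaps, because matching inputs would confound recruitment with microtubule affinity.

**Interpretation.** Affinity is only indirect evidence of the graft's conformation. Any claim of state preference will require the whole motor domain, tested without nucleotide and with ATP plus vanadate. A negative result will prompt a test for stalk contacts using SRS-fused 3019–3309 (85:82), disulfide-linked through K3077C/A3250C and imaged without reducing agents.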